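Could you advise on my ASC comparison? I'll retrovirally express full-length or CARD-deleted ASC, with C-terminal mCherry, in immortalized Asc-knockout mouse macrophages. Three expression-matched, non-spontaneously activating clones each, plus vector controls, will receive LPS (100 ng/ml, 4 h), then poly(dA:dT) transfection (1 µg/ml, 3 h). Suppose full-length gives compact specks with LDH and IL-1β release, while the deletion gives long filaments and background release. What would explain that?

ASC is an adaptor with two domains. When AIM2 binds cytosolic DNA, it nucleates polymerisation of the ASC pyrin domain into filaments. The CARDs project from those filaments, where they link filaments into a compact speck and recruit procaspase-1 through its own CARD. Activated caspase-1 then cleaves pro-IL-1β and gasdermin D, causing cytokine release and the lysis that LDH reports.

Your result would follow directly from that division of labour. The deletion retains the pyrin domain, so it still responds to AIM2 and polymerises. Without the CARD, its filaments cannot condense into a speck or recruit caspase-1, leaving LDH and IL-1β at vector-control levels.

A tag or expression artefact is unlikely, because the full-length fusion works with the same mCherry, expression is matched, and you have three clones of each without spontaneous activation. The explanation is that the pyrin domain is sufficient for filament formation, while the CARD is required both for speck compaction and for coupling the assembly to caspase-1.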